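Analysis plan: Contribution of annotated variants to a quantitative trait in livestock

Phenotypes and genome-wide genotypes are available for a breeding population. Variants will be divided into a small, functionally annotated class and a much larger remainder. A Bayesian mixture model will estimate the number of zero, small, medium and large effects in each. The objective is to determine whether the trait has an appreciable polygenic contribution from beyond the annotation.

Outside counts will be calibrated before interpretation. Linked outside variants can absorb small effects even when the annotation contains every causal variant, and this leakage ranges from slight to most of the fitted effects.

We will simulate phenotypes on the study genotypes, matching heritability, sample size and class sizes. Causal variants will first lie entirely inside the annotation, then increasingly outside. We will refit replicates and report all scenarios reproducing the observed counts by class and component. An all-inside match will leave both an outside contribution and complete capture unproven.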